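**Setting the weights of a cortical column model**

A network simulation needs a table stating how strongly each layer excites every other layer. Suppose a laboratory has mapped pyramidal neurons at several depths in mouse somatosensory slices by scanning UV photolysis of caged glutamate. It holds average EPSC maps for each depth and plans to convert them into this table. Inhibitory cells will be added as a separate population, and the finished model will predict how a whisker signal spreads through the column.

A table copied straight from these maps would count some inhibition twice. The flash recruits fast parvalbumin (PV) interneurons, which are thought to prevent neighboring excitatory cells from spiking. The measured weights are thus already reduced before any simulated interneuron acts. Losses can reach a third or so and differ among layers, so uniform rescaling leaves the predicted route of activity distorted.

The weights should be measured during brief PV silencing. Holding at chloride reversal leaves presynaptic suppression intact, as do GABA-B blockers, and GABA-A blockade produces epileptiform discharges.

1. Deliver Cre-dependent halorhodopsin (eNpHR3.0) virus to PV-Cre mice 2–4 weeks in advance. Verify that its 0.5–1 mm spread includes the entire grid.
2. Bathe slices at room temperature in ACSF with 100 µM MNI-glutamate, 50 µM D-AP5, 2 mM calcium and 2 mM magnesium. Record near −60 mV using cesium gluconate.
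3. Begin with 50 mW, 355 nm pulses lasting 0.3–0.8 ms. Sample a 100 µm grid pseudorandomly at 5-second intervals.
4. Add wide-field 593 nm illumination through a dichroic reflecting yellow and transmitting UV. It should precede each pulse by 7 ms, continue for 60 ms afterward, and eliminate evoked firing in labeled PV cells monitored cell-attached.
5. Acquire illuminated and control maps from each neuron.
6. Total the EPSC amplitudes starting at 3–25 ms, which excludes direct responses. Deduct spontaneous rate × mean amplitude × 22 ms.
7. Build the table from the illuminated maps, and list silenced-to-control ratios by layer. For weights per presynaptic spike, count spikes under yellow light as well.

Successful silencing reduces IPSCs beginning at 2–10 ms, recorded near −5 mV, with little change in later ones. An EPSC rate that fails to recover in about 10 ms suggests polysynaptic contamination.

The resulting inputs are minimum values because some PV cells lack opsin, other interneurons still fire and axons are cut. The effect has been little tested, so each pathway needs its own measured ratio. Control maps remain useful as measures of net drive with inhibition intact.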